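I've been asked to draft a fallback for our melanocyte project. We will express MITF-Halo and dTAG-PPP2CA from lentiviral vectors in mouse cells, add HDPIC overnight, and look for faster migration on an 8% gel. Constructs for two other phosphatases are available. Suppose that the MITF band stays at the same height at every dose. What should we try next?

Swapping enzymes is tempting, but this experiment tests an enzyme and its tether together. A tether can hold its partners unproductively, or disturb the protein it grips, so a negative result can't be pinned on the enzyme. Both replacement phosphatases would inherit our Halo fusion and chloroalkane. I could end up rejecting three good enzymes for one bad connection.

MITF's relative TFEB gives me grounds to suspect this. In U2OS cells, chloroalkane bridges make TFEB-Halo dwindle with dose without shifting, perhaps through destabilisation and poor geometry. Yet the same PPP2CA dephosphorylates TFEB quickly through a non-covalent bromoTAG-dTAG bridge. I can't assume either outcome for MITF, since each target needs its own validation.

So I'll first quantify the entire MITF smear against a loading control, across doses, with active PPP2CA, inactive H118Q and dTAG alone. Fading in all three would point to the compound. A lambda phosphatase lane will tell me whether our gel can resolve a shift at all. If it can, and MITF only fades, I'll keep PPP2CA, replace Halo with bromoTAG, and try 100 nM BDPIC for two hours with the same controls.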